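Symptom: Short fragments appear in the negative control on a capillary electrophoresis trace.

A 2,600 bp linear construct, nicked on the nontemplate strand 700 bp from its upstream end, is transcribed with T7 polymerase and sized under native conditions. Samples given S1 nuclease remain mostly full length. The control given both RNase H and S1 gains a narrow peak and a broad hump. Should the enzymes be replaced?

Probably not. The strand displaced from a nick can pair with itself, apparently in hairpins, and fail to reanneal. Removing the RNA then exposes template DNA, which S1 severs. A gap of 100–200 nucleotides predicts a peak at 700 bp and a hump around 1,700–1,800 bp.

Repeat with both enzymes added together, using an S1 dose that barely cuts nicked, untranscribed DNA. Omit nicking, transcription and each enzyme in turn. Support for this explanation comes from one GC-skewed region, so accept it only if strong products require all four.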